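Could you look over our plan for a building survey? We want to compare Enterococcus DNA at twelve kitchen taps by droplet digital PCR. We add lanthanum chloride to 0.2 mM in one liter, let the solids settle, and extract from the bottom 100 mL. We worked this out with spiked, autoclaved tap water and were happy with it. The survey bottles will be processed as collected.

Your copy counts arise only from cells that end up in the bottom layer, so digital PCR depends on capture just as qPCR does. Lanthanum can work in autoclaved tap water yet give no enrichment in fresh water. Low alkalinity is the likely, unproven, reason, and adjusting pH between 7 and 9 does not help.

Dissolve 1.68 g of sodium bicarbonate per liter (20 mM) before adding the lanthanum. Mix for 20 minutes, settle for 60, remove the upper 900 mL, and homogenize the remainder.

Before the survey, spike unautoclaved building water with your Enterococcus and run replicates at 0, 10 and 20 mM bicarbonate. Assay both layers and multiply each concentration by its volume. Capture is bottom copies divided by total copies. Near 10% means failure, and above 60% is a reasonable goal. If either layer is negative, repeat with 10⁶-10⁷ CFU per liter.

The benefit varies by species and the evidence is limited, so switch to membrane filtration if capture stays poor. To report original cell numbers, also measure recovery against a directly extracted spike.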